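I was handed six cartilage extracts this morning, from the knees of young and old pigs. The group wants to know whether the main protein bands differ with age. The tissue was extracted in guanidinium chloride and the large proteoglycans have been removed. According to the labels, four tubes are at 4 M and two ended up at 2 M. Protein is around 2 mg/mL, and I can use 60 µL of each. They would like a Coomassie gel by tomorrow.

My difficulty is that guanidinium precipitates dodecyl sulfate. If I load these and walk away, I can expect clogged wells and distorted lanes, and the unequal salt could pass for an age difference. My reflex is to clean everything up, but that takes time and risks scarce material. It is probably unnecessary, because samples at about 3 M can resolve despite the precipitate. Enough SDS-coated protein seems to enter the gel early, after which I can wash the obstruction away.

First I need the same salt in every tube, so that neighbors run alike. For volume V at molarity C, stronger samples take V(C/3 − 1) of water, which is 20 µL for my 60 µL at 4 M. Weaker ones take V(3 − C)/5 of 8 M stock, which is 12 µL for those at 2 M. I will recalculate the protein concentrations and match the loads, evening out the volumes with 3 M guanidinium chloride.

Next I will mix 16 µL with 4 µL of 5× Laemmli buffer, giving 2.4 M guanidinium, then boil and load promptly on a Laemmli gel.

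The timing deserves most of my attention. I will run at 80 V until I see both precipitate in the wells and dye inside the stacking gel. Flushing sooner could rinse out my samples. Then I will turn off the power, flush every well, replace the running buffer in the gel compartment, finish normally and stain.

I want even widths and distinct bands from top to bottom. Distortion means rechecking the salt and loading less volume. Faint lanes mean checking the input and flushing a little later. Ethanol precipitation is my fallback.

Support for this approach is thin and recovery is unmeasured, so I will include a known protein mixture with and without guanidinium, several lanes apart, to reveal losses or shifts.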